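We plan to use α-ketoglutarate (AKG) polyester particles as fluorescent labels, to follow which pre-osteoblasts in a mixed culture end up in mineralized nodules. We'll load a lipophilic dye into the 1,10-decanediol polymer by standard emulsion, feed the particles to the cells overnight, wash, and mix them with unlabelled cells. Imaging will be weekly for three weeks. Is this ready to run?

A tracer has to leave its subject unchanged, and yours decomposes inside the cells it marks. Any such label is also a dose of its constituents, which washing won't remove once it has been internalized.

Your marked cells will carry a source of AKG and decanediol. These particles strongly suppress early osteoblast differentiation, probably in part because the diol is poorly tolerated. If that happens at your labelling dose, marked cells could be scarce in nodules, and you would underestimate their contribution.

So it isn't ready. Decanediol may offer a durable label, but the cells' tolerance must come first, and the diol can set the very direction of the response. The 1,8-octanediol polyester, made 1:1 at 120 °C under vacuum for 36 hours, is better tolerated and promotes differentiation. That makes it the one to use if a stimulating label is acceptable, though you couldn't call it neutral. Titrate down to the lowest visible dose, and compare alkaline phosphatase and mineralization in labelled, unlabelled and diol-only cultures. If you need undisturbed behaviour and the readouts still differ, use a genetic fluorescent label.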